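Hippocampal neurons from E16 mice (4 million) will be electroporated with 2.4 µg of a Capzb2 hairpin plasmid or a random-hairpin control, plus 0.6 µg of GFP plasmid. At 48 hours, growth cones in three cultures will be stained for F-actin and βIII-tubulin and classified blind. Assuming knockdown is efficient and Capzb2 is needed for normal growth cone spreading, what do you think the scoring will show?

The knockdown cultures should show more small, poorly spread or collapsed-looking growth cones among GFP-positive neurons, with reduced actin lamellipodia and probably microtubules reaching closer to the tip. Controls should mostly retain broad, fan-shaped cones.

Capping protein helps maintain the short, branched filaments that support lamellipodia, and the fourfold excess of hairpin plasmid means that most green cells will carry it. The hairpin could also silence other genes, but with efficient knockdown of a protein needed for spreading, those effects would have to restore spreading to overturn the prediction, which is unlikely. Both groups undergo the same electroporation, and blind classification across three cultures should reveal the shift.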